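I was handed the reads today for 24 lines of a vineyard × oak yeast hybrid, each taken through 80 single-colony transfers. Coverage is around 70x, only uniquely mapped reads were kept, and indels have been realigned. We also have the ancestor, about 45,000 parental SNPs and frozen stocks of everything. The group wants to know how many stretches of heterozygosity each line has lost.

I should count only runs of at least ten consecutive SNPs homozygous for one parent, and test that threshold against spores. Taking every pair or triplet is tempting, but neighbors share reads and can be miscalled together, even after this much cleanup. Across 45,000 sites, occasional mistakes could rival the real events.

I'll start from markers heterozygous in the ancestor and callable in all 24 lines, check depth for deletions or lost chromosomes, and apply the minimum before merging anything. Shorter runs go on an unconfirmed list, outside the totals and with no mechanism attached.

Ten rests on one hybrid and an older caller, so I need to sporulate several of our stocks and sequence a complete tetrad from each. Haploids are easier to genotype. A real tract will segregate 4:0, while 2:2 or an occasional 3:1 means the diploid was still heterozygous. For each SNP count, I'll divide contradicted tracts by tested tracts, then use the lowest cutoff at and above which none fail. My report will show totals at several cutoffs and note that real short conversions are being missed.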